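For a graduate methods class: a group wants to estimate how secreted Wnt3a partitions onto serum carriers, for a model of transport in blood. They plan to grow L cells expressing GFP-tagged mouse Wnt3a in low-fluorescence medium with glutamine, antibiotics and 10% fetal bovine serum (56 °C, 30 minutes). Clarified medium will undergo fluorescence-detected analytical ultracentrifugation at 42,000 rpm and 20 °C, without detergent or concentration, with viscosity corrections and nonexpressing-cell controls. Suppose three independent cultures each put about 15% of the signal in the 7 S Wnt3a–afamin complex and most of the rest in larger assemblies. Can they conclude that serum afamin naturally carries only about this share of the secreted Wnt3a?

Let's start with what we have measured: about 15% of the fluorescence sediments at 7 S in this medium. Nonexpressing controls account for serum fluorescence, viscosity corrections support the peak assignment, and avoiding detergent and concentration removes two obvious ways of redistributing a lipidated protein. GFP could affect partitioning, but we can at least take the number as a fair description of the tagged protein in these samples.

To call that share natural, we need the serum to have retained its native carrying capacity. Here we notice that it spent 30 minutes at 56 °C. That treatment is meant to inactivate proteins, and it does not act only on complement. Afamin must be folded to shelter Wnt's lipid in its hydrophobic pocket. If heating damaged some of it, newly secreted Wnt3a would have fewer binding sites and could instead self-associate or join lipoproteins and heat-induced aggregates. We would see a small 7 S peak and many larger assemblies, just as described.

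Do the controls exclude this? All three cultures received heated serum, so they would reproduce the same bias, and nonexpressing cells tell us nothing about binding capacity. The surviving 7 S peak shows only that some afamin works. We do not know how much is lost at this temperature, and the loss may be small, so heat damage remains a plausible explanation that has not been tested.

Even with undamaged afamin, we have diluted fetal bovine serum tenfold and supplied Wnt3a from overexpressing cells. Self-association competes with carrier binding, so the share can depend on the ratio of Wnt to afamin, which may be very different in blood.

We therefore cannot conclude that afamin naturally carries only 15%, and using that figure risks underestimating its role. We should repeat the measurement with heated and unheated portions of one serum lot, across several serum concentrations, before any partition value enters the transport model.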